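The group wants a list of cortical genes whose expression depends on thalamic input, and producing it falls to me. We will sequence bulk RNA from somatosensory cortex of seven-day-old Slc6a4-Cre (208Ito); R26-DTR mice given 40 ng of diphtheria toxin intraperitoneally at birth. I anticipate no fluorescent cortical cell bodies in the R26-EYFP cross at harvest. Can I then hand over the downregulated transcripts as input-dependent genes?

Cortex that looks unlabeled at one week can still be part of this lesion. The driver marks layer 6 weakly at birth, the signal then disappears, and dosing leaves only about half the usual Tbr1-positive neurons in that layer. They are probably killed directly, although disconnection from the thalamus might kill them or turn down Tbr1. A transcript could therefore drop in my samples simply because the cells that make it are gone.

I need reporter sections from birth and day seven, plus dosed littermates reserved for histology. I will count each population labeled at either age, using 850 μm strips in cortex, and report 100 × ablated count / control count against Cre-negative pups that also received toxin.

To tie a candidate gene to the thalamus, I will look for a change in the same direction after electroporating the receptor into thalamus at embryonic day 11.5 and dosing at birth. I will also test it after a comparable depletion of layer 6 alone. Until then, I will describe my list as genes altered by a combined thalamic and cortical lesion.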